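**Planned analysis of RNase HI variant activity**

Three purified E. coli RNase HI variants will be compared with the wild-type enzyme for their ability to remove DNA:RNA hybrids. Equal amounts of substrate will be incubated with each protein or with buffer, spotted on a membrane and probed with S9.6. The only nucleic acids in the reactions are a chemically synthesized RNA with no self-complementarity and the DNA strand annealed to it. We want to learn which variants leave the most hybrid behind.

The natural first choice is to subtract the membrane background and compare spot intensities directly, and we will do that. Such a reading becomes unsafe with DNA extracted from cells, where double-stranded RNA can survive RNase A, bind S9.6 and vary between strains. Those samples need RNase III digestion with and without RNase H. Here, the sole RNA is a synthetic strand that cannot pair with itself, so there is no source of duplex RNA and no reason to add RNase III.

All reactions will be run in triplicate, stopped at the same time with EDTA, and applied to one membrane. A dilution series of untreated substrate will establish the range in which intensity follows amount. A spot of the DNA strand alone will provide the blank.

The fraction of signal remaining will be calculated as (reaction − blank) / (buffer control − blank). Variants leaving more than the wild-type enzyme will be scored as less active under these conditions. Because blots are semiquantitative, we will not rank variants whose differences fall within replicate scatter.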